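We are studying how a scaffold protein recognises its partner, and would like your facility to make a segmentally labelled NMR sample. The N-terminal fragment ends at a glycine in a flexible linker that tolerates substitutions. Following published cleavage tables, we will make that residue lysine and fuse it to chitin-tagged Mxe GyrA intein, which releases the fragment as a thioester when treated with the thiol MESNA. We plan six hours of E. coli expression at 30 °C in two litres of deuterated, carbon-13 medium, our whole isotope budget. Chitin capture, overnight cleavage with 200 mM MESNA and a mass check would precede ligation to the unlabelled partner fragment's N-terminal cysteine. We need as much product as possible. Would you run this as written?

Yield depends on how much fusion reaches the column intact and how much then becomes usable thioester. MESNA at 200 mM is in roughly thousandfold excess, so it will not run out. The linker tolerates substitution, so lysine is unlikely to disturb recognition. Neither gives a reason to change the plan.

The timing of cleavage is more troubling. The intein forms its thioester as soon as it folds, without waiting for MESNA, and water and millimolar cellular thiols can attack that bond. A junction chosen for easy cleavage may therefore also cleave during expression, although results differ between laboratories on whether lysine loses more this way than glycine. The released fragment has no chitin tag and leaves in the flow-through. Tables obtained with another protein cannot establish that rate for this one.

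With steady synthesis over six hours, the average molecule spends three hours in the cell at 30 °C. An illustrative cleavage half-life of twenty hours would cost a tenth of the label, but two hours would cost nearly sixty percent. Slow cleavage on the column can usually be remedied by waiting, whereas hydrolysis in the cell is irreversible. The planned mass check could look perfect because it sees only the surviving material.

Lysine also places an amine where it can attack its own thioester, giving an unligatable seven-membered lactam. Only about 0.3 percent of that amine is unprotonated at pH 8, and lysine thioesters generally ligate successfully, so this is probably the smaller risk. Glycine avoids it entirely and is known to give one of the fastest-ligating thioesters, although its release from this intein may be slower.

The substitution thus buys speed at a recoverable step while risking permanent loss. The size of that loss is uncertain, but the case against staking the whole budget on it is strong.

The facility should not run this as written. It should retain glycine as the default and first compare it with lysine in small unlabelled cultures under the intended expression conditions, measuring intact fusion at harvest and ligated product per litre. Lysine should receive the isotopes only if it delivers more product.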